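An enzymologist who filters an isomer-interconverting enzyme out of a sugar mixture naturally assumes it is gone. Yet a second enzyme that accepts only one isomer may then seem to consume several, probably because traces of the first keep converting the rest.

A cell biologist likewise trusts the drug CK-666 to stop actin branching. In ordinary medium plenty of branches survive, possibly because serum weakens the drug, so branching seems less important than it is. Both workers have treated a reduced activity as an abolished one.

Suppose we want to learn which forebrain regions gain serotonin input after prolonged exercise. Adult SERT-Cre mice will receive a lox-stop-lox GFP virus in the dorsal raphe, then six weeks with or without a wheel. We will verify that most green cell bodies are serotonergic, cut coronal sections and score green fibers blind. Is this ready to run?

The plan identifies its objects by a signal supposedly shut off everywhere else. Such shutoffs leave a remainder, which adds up when its sources are plentiful. Here the stop cassette corresponds to the filter or the drug, and it must hold in non-serotonergic neurons that outnumber the intended ones two to one. Escaping expression would inflate the projection, and could credit serotonin neurons with another population's growth.

Cre-dependent vectors do leak: roughly 1–10% of labeled ascending axons can be non-serotonergic despite a convincing injection site. The plan therefore needs one addition. Reserve sections through every target and stain them together for GFP, serotonin and the serotonin transporter (SERT). Score a field only where confocal stacks show either marker following the green fibers through successive planes, and list GFP-only fibers as unconfirmed.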